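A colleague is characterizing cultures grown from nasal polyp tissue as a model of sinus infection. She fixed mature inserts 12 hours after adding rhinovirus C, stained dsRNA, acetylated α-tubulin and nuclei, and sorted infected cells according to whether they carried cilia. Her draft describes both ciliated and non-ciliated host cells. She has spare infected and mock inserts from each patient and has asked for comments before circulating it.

Looking for an apical tuft is the standard way to recognize a ciliated cell, but this virus can remove that sign within 12 hours. Tubulin spreads through the cell while the lineage factor FOXJ1 remains. Some of her non-ciliated hosts may therefore be damaged ciliated cells.

She should stain the spares with FOXJ1 added, set its threshold on each patient's mock, and match dsRNA to nuclei in full-depth stacks. FOXJ1-positive cells count as ciliated regardless of tufts. Clearly tufted cells without FOXJ1 also count, with a flag, and cells with neither are non-ciliated. Tubulin belongs in its own column as apical, dispersed or absent. She can then report ciliated infected cells over all scorable infected cells, beside the tuft-only figure.

Other groups have had mixed results, and polyp cultures may behave differently. She should check whether FOXJ1-positive cells lack tufts more often when infected than in neighboring cells or mocks, which would favor damage over immaturity. If many tufted infected cells lack FOXJ1, she should question that marker's stability.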